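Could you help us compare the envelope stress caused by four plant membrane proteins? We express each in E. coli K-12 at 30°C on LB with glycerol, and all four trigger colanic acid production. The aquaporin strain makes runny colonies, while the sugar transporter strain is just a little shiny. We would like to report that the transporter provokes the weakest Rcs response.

A runny colony arises through several steps: Rcs turns on capsule genes, the cells make polymer, and some of it escapes from their surfaces. That last step can dominate appearance. Your transporter strain could be the most activated of the four and simply retain its polymer. The evidence for this comes from few strains, so measure yours before claiming either order.

1. Grow all four and an empty-vector control in broth, matching the plates' medium, induction, and temperature. Sample during exponential growth and again in stationary phase.

2. Test the harvest by spinning 1 ml at 3,300 × g for 10 minutes. Divide the turbidity halfway down the liquid by the starting turbidity. A ratio well above the control's suggests that capsule is keeping cells suspended. In that case, extract RNA from whole culture for every strain.

3. Quantify *wza* and *rprA* by RT-qPCR, relative to 16S rRNA and then to the control.

Base your stress comparison on those transcripts. Until you have them, report the colony descriptions and call the Rcs ranking undetermined.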